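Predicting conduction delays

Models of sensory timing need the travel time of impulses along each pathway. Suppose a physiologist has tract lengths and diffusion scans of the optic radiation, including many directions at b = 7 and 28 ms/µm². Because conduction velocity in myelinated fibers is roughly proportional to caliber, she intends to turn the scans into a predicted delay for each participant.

The customary route converts the spherical-mean (SM) radius straight into velocity, crediting all restricted signal to axons. A radius inflated by a quarter shortens the predicted delay by a fifth, however well it repeats.

First obtain a second radius from the spherical variance (SV). In coherent segments, average the normalized zeroth-order (SM) and second-order (SV) harmonic norms to an SNR near 100. Insert y = √b·SM, then y = b^(3/2)·SV/(2bD∥ − 3), into r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). For each shell, κ = 7γ²G²δ/(48D₀), combining gyromagnetic ratio γ, gradient amplitude G, pulse duration δ and D₀ ≈ 2.5 µm²/ms.

A single axonal compartment requires equal answers, although equality cannot prove one. If an offset exceeds simulated noise bias and survives parallel diffusivities D∥ of 2.0–2.6 µm²/ms, report two effective MR radii and treat the delays as provisional. They need not bracket the truth. Somas drop out of SV, but simulations suggest glial processes enlarge both radii, SM generally more, so both delays could be too short.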